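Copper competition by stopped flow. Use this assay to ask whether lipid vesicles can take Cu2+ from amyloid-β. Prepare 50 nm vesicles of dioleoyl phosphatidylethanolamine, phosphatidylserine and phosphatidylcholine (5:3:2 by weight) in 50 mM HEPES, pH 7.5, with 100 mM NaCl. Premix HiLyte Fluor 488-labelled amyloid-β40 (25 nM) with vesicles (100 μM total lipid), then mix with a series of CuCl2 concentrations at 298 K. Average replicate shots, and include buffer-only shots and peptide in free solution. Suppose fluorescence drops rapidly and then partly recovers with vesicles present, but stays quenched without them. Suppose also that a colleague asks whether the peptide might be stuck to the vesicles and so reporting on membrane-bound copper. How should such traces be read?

The dye is quenched when copper binds the peptide, so the initial drop reports rapid capture by amyloid-β. Recovery means that the quenching is subsequently relieved, and its absence in free solution ties that relief to the vesicles. This makes chemical sense, because roughly 15 µM outward-facing phosphatidylserine, helped by phosphatidylethanolamine, offers hundreds of potential copper sites per peptide.

Your colleague's alternative would require a substantial share of the peptide to sit on the membrane. Monomeric amyloid-β40 is net negative at pH 7.5, as are the dye and these vesicles, and it associates only weakly with fluid bilayers at this salt concentration. With a rough partitioning midpoint of millimolar lipid or higher, 100 µM would bind around a tenth or less, and 25 nM peptide gives little opportunity for aggregation. The direction of the signal also argues against the idea. A dye held at a surface that is accumulating copper should become or remain dimmer, whereas yours brightens. Diffusion or anisotropy measurements could confirm this, but the interpretation need not wait for them.

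Read the traces as copper binding first to the peptide and then passing to the vesicles. The fast phase reflects kinetic capture, and the recovery reflects redistribution towards the much larger pool of lipid sites. Recovery is partial because the peptide retains some copper at equilibrium, and it should become less complete as added copper fills the membrane sites. The vesicles can take Cu2+ from amyloid-β under these conditions, although that does not imply a higher affinity per site.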